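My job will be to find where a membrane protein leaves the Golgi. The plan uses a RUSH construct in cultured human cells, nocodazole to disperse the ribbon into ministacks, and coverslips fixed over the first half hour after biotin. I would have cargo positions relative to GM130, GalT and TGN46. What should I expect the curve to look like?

Each point will come from all the fluorescent molecules in a stack, early and late arrivals together, reduced to one position. A pool on either side of GalT could therefore look just like a pool at GalT.

I should be ready for a rise and then a plateau at the trans-Golgi. Averaging might produce that, or much of the cargo might really leave there. Either way, apparently stalled fluorescence can reach the trans-Golgi network later, and my half hour could miss it.

So the main change is to chase for 60 minutes at 37 °C. Labs don't all get the same result, which means I need my own check: cycloheximide, fixation at 25, 40, 60 and 90 minutes, and ER and Golgi intensities alongside position. Intensity matters because late images show only what hasn't left. Since I'm being asked about the route, I'll book immuno-EM for 25 and 40 minutes too.

If plenty of cargo moves beyond GalT, I won't infer bypass. If only a trace reaches TGN46, or the ER never empties, I'll call the route unresolved.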